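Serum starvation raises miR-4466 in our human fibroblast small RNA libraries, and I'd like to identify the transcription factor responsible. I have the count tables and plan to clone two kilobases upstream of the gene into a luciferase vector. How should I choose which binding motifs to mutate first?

Those counts come from matching short reads to an annotation, which doesn't establish their origin. The miR-4466 sequence occurs both on chromosome 6 and in transcribed ribosomal DNA, mostly absent from older assemblies, so you could be cloning the wrong promoter. First search a telomere-to-telomere assembly with the mature sequence. Hits are only candidates, even when transcribed, and the evidence on their contribution is mixed. Check by deleting the annotated hairpin and measuring mature RNA in confirmed clones and parental cells, both fed and starved. Pursue those motifs if the induction depends on that locus.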